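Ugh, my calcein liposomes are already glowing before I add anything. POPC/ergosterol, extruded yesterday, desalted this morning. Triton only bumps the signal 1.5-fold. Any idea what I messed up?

My bet is free calcein carried through the desalting column. Rerun a little over a fresh column and compare the Triton response, aiming for at least fivefold.

- If it improves and holds, the column was overloaded. Use a longer Sephadex G-50 column, load under 5% of the bed volume and keep the earliest liposome fractions.
- If the background creeps back, they're leaking, probably from osmotic mismatch. Match the outside buffer to the calcein solution's osmolality, and don't freeze them.
- If nothing changes, the calcein inside may be too dilute to self-quench. Remake with 70 to 80 mM, fully dissolved at pH 7.4.

Before any of that, read a tenfold dilution with 0.1% Triton and without. If the ratio jumps, you were just saturating the detector or seeing inner filter effects.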